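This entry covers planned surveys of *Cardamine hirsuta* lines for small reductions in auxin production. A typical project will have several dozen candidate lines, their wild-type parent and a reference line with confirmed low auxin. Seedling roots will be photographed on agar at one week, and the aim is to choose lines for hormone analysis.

1. Pilot the parent and reference line first. The conditions below bring out gravitropic failure and meristem degeneration in Arabidopsis *wei8-1*, and are a plausible starting point for this relative.
2. Make medium with Murashige and Skoog salts (4.33 g/L), sucrose (10 g/L) and agar (10 g/L), at pH 6.0. Firm agar and upright growth belong together in the recipe that gives the strong phenotype.
3. Stratify for three days at 4 °C, surface-sow 20–30 seeds per row and give two hours of light, to encourage even germination.
4. Keep plates vertical at 22 °C through three dark days and four of continuous light. Flat growth in light alone largely hides the *wei8-1* length defect.
5. Record downward distance divided by root length, and the fraction of propidium iodide-stained meristems that have degenerated, to capture both defects.
6. Compare the pilot lines. A verified reference that repeatedly resembles its parent would overturn our choice of conditions.
7. If they clearly separate, screen with both as controls. Send abnormal lines for auxin measurement, since transport and signaling defects can mimic a shortage.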